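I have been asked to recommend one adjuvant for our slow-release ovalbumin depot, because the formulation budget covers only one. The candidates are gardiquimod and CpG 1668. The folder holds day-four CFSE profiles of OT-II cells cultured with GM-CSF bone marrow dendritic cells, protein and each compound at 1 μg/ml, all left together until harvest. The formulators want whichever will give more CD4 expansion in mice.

My recommendation depends on what those profiles measure. TLR7 and TLR9 agonists make these dendritic cells release nitric oxide and prostaglandin E2 (PGE2), so division reflects stimulation and suppression together. Blocking NO synthase alone would recover little, because PGE2 would still arrest the T cells.

Before committing money, I will repeat vehicle and both candidates, with and without ovalbumin, in four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and both drugs. On day four I need division, live counts, CD4 death, Griess nitrite and PGE2 by ELISA. Each response gets divided by antigen alone in its own arm, since the drugs lift that baseline too.

Double blockade will estimate stimulation, but its winner could lose in animals. I will provisionally favour the candidate with less suppression, nitrite and PGE2 without inhibitors. That predictor has only thin, correlative support, so the order should wait for expansion counts in immunised mice around day eleven. The inhibitors are assay tools and will stay out of the depot.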